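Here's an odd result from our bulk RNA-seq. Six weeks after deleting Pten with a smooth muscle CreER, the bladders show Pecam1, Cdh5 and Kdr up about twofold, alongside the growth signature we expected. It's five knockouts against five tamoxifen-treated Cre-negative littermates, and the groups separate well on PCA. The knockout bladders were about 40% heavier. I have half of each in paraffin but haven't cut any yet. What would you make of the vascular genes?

My best bet is that the knockout bladders contain proportionally more endothelium. Pecam1, Cdh5 and Kdr rising together usually reflects cell composition, and Pten loss in smooth muscle could plausibly drive vessel growth through Akt, mTOR and VEGF. Because RNA-seq measures relative abundance, vessels merely keeping pace with a 40% heavier bladder wouldn't give a twofold rise.

I'd consider three explanations, in this order.

- The vasculature has expanded in response to the mutant muscle. Check whether Cldn5, Tek, Erg and Emcn rise similarly, along with Vegfa and the sprouting markers Esm1 and Apln, although sprouting may have subsided by six weeks. Prox1 and Ccl21a would suggest a lymphatic contribution.
- The sampled tissue differs. A thickened wall or uneven halving can change the proportions of muscle, lamina propria and urothelium. Compare uroplakins and muscle markers with the endothelial genes in each sample, since good PCA separation doesn't exclude this.
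- The driver also recombines in endothelium. This is less likely, but endothelial Pten loss promotes vessel growth and would change your interpretation.

The paraffin halves are the quickest way to decide. Cut all ten at matched levels for H&E, and stain for CD31 and smooth muscle actin, with ERG and Ki67 on an adjacent section. Working blind, measure vessel area and ERG-positive nuclei, both per square millimeter and as a fraction of all nuclei, since hypertrophy spreads nuclei apart. Score muscle and lamina propria separately.

More endothelium within a layer supports real expansion, whereas unchanged layers in different proportions point to sampling or altered architecture. If neither changes, look for higher expression per cell with RNAscope. A PTEN and ERG co-stain, or a reporter cross if that is ambiguous, will test for endothelial deletion.

Your driver probably also deletes in vascular smooth muscle and some pericytes, so look for thickened arterioles before attributing the effect to the detrusor. For now, I'd report it as an increased endothelial signature.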